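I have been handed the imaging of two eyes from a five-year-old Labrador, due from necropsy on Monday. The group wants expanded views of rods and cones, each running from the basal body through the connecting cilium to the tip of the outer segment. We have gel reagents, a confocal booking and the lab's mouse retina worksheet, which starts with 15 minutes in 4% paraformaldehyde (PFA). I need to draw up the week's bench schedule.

The line I must change is the fixation. Fifteen minutes leaves dog outer segments badly damaged and unevenly swollen, probably because the membrane stacks are not stabilized enough. My instinct says extra crosslinking will restrict the gel, but dog retina fixed for about a day still expands roughly fourfold, with centrin and CEP290 in their proper places.

1. On Monday I will remove the cornea, lens and vitreous, then **fix each eyecup in 4% PFA for 3 hours, followed by 2% PFA for 24 hours.**
2. On Tuesday I will cut 5 mm punches and peel the neural retina from the pigment epithelium, saving some tissue for unexpanded sections.
3. The punches will anchor overnight at 37°C in 2% acrylamide with 1.4% formaldehyde.
4. On Wednesday they get 90 minutes in monomer solution without initiators. I will then gel them with initiators for 45 minutes on ice and 60 minutes at 37°C.
5. I will denature in SDS buffer for 90 minutes at 95°C, then expand and stain. I must not trim this step, since the long fixation is only known to work with it.

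Preservation needs its own check, because tubulin can show a normal cilium beneath a ruined outer segment. I will stain for rhodopsin and cone arrestin and look for breaks or swelling against the unexpanded sections.

For expansion, final gel diameter divided by initial diameter should be near 4.2. The connecting cilium's acetylated tubulin width divided by 201 nm should be near 3.8, assuming that this mouse reference holds in dogs. Centrin should lie inside the axoneme and CEP290 outside.

The evidence for this schedule is limited, and the shortest adequate time is unknown. If an antibody looks faint, I will compare brief and long fixation on matched tissue.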